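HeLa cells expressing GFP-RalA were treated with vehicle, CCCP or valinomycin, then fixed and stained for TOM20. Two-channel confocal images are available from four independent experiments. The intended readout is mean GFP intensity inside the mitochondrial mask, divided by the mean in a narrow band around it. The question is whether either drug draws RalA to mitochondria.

Start with how the signal arises. A protein carried on vesicles can stop beside a mitochondrion, leaving its fluorescence outside the mask. Overlap and within-mask intensity then barely change. The surrounding band brightens, however, so the intended ratio can fall during real recruitment.

Ral tends to form adjacent puncta after CCCP and rings after valinomycin, so first draw intensity profiles across mitochondria under each treatment. Coincident peaks justify overlap. Offset peaks require a measure of nearness, applied to all three conditions and built as follows.

1. To isolate objects from noise and haze, apply median and top-hat filters, then threshold each channel.
2. Neighbors share a neighborhood even when they share no pixels. Slide a square window across the masks, counting mitochondrial pixels (m), RalA pixels (p) and pixels in either (u).
3. Reward balanced presence with min(m/p, p/m), so that a stray pixel earns little.
4. Multiply by (m + p)/(2u). For identical masks, u = m = p, giving 1. For equal, separate areas, u = m + p, giving 0.5. Adjacency now earns credit.
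5. Assign zero if either channel is absent, average the nonzero scores, and compare conditions using the four experiment means.

The window defines nearness: tiny ones miss neighbors, and huge ones compare only total areas. Try powers of two from 4 pixels to the cell's width on separate pilot controls, and fix the size that best separates them before the final comparison.

Because the score depends on areas, vary the thresholds and count discarded windows. Because perinuclear crowding can raise it, compare puncta-to-mitochondrion distances with those of puncta randomly repositioned in the same region. This also checks an index that has thin support and may be no better than direct distances.

An increase shows nearby accumulation without proving contact. Report no detectable relocalization only if proximity is also unchanged and the drugs demonstrably worked.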